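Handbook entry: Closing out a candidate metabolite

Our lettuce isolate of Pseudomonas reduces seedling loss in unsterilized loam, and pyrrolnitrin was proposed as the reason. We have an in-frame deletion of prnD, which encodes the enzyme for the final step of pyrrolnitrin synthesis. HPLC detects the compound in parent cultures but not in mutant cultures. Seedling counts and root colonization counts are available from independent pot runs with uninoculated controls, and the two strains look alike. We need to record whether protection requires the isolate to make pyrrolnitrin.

Use the standard comparison of mutant and parent. Unchanged protection can mislead when a deletion blocks an early step, because soil, roots or neighbors may provide an intermediate that the remaining enzymes turn into product. That case calls for a later deletion and a feeding test. Our mutant already lacks the final enzyme, so any intermediate it takes up still meets the block.

1. Verify the strain records. Check the sequenced deletion junction and confirm that the genome has no second copy of prnD, since the interpretation depends on that activity being gone.

2. Review the chromatograms against an authentic standard and note the detection limit. The parent must show a clear peak under the same conditions for its absence in the mutant to mean anything.

3. Check the uninoculated pots. They must show appreciable seedling loss, and the parent must reduce it. Otherwise the assay had no protection for the mutant to lose.

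4. Compare root colonization. Similar populations make it unlikely that a difference in abundance is concealing a difference in activity.

5. Calculate the proportion of healthy seedlings in each pot and estimate the difference between mutant and parent, with run as a block. Treat the pot as the replicate, because seedlings sharing soil are not independent.

6. Compare the confidence interval with the smallest loss of protection that would matter. If it excludes that loss, accept the result. If it is too wide, add pots, because an imprecise comparison cannot establish similarity.

7. When these checks pass, record that pyrrolnitrin production by this isolate is dispensable for protecting lettuce in this loam. No additional deletion or precursor feeding is needed for that statement.

8. State the scope and move to the next candidate. Another soil may behave differently, other antifungal compounds may overlap in function, and the mutant can still make earlier compounds in the pathway, whose roles were not tested.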